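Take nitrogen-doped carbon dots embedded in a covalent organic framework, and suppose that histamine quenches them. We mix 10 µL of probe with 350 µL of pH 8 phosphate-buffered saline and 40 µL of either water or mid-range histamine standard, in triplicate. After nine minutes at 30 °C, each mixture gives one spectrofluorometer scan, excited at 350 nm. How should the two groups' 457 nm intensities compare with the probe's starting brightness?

We first need a fair definition of starting brightness. Both mixtures contain 10 µL of probe in 400 µL, so our reference is the unquenched probe at that fortyfold dilution. Adding water introduces no quencher, and nine minutes in mild buffer at 30 °C should do little to the dots. Adding histamine lowers their emission by an amount that depends on its concentration.

Since we excite in the ultraviolet, we might wonder whether bleaching could also dim the probe and pass for quenching. For that to matter, the dots would have to lose an appreciable share of their fluorescence during one scan, which lasts roughly seconds to a minute. Carbon dots are generally quite photostable, and a spectrofluorometer delivers a modest light dose. Each mixture is scanned only once, so exposure does not accumulate across replicates. The water controls also receive the same exposure, so any slight fading would be shared and would largely cancel in the comparison. We can set bleaching aside.

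We therefore expect the three water mixtures to read essentially at the probe's starting brightness at 457 nm, within pipetting and instrument scatter. The three histamine mixtures should read clearly lower, with the partial loss of signal expected of a mid-range standard, and that difference represents quenching by histamine.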